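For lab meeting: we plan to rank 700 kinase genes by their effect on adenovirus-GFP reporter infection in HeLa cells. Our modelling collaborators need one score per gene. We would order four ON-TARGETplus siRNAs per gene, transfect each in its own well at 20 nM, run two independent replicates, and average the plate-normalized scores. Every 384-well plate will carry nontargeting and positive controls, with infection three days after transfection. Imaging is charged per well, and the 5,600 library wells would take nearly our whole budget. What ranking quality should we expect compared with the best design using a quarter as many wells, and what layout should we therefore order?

Let's split each well's score into the intended knockdown, the siRNA's other effects and measurement noise. Plate controls and normalization handle plate shifts and the shared effect of transfection, while replication reduces noise. Neither removes the repression of unintended transcripts through each siRNA's seed. ON-TARGETplus chemistry reduces this, but infection depends on enough host processes that reproducible seed effects can still rival those of most kinases.

Averaging four independent sequences cuts the standard deviation of that error roughly in half. With 1,400 wells we could test two individual siRNAs once each, giving up some of that benefit, or pool all four and run duplicates. At 20 nM total, each pooled siRNA is at 5 nM. Seed effects generally weaken with dilution and competition for RISC, whereas a potent siRNA's intended knockdown is often still near saturation. A pool thus does much of our averaging inside the well, and its knockdown tends to follow its better members. Our separate-well mean instead includes every seed at full dose and dilutes the signal with any ineffective sequences.

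What would we lose? Two wells instead of eight doubles the standard error from well noise, but with many cells imaged per well, sequence effects are likely to be the larger error. Seed effects may also fall less than proportionally with dose, so pooling need not win outright. We would also lose the agreement between individual siRNAs, which matters for validating hits but is not part of the single score requested.

We should therefore expect broadly comparable rankings, both unreliable among weak effects, although that rests on our judgement that well noise is modest, and labs comparing pools with separate siRNAs have had mixed results. The larger risk is paying four times as much for little improvement. We should order one four-siRNA pool per gene at 20 nM total, run two independent replicates in 1,400 wells with the planned controls, and use some savings to retest the leading genes with independent sequences.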